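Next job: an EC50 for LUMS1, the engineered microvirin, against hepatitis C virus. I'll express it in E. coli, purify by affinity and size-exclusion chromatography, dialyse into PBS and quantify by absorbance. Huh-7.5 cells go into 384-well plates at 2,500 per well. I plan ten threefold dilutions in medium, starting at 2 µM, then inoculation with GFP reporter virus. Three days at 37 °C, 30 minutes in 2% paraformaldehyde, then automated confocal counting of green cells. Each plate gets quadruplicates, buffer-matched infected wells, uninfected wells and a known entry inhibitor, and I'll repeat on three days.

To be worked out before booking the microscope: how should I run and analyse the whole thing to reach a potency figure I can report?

What I need is for fewer green cells to mean less infection, so I'd first ask whether the preparation could simply reduce cell number. To mimic an EC50, it would have to remove about half the cells at that concentration. That seems unlikely for a microvirin derivative, a mannose-binding lectin from a low-toxicity parent, after two purification steps and dialysis. Endotoxin could carry over, but Huh-7.5 cells respond weakly to it, and the matched wells cover dilution by PBS. A nuclear stain read in the same scan will show any cell loss, so I don't need a separate toxicity study first.

I'd seed the day before, fill the edge wells with buffer, and keep the PBS fraction constant. The ten dilutions span 2 µM to about 0.1 nM, which should bracket a nanomolar potency, and I'd calculate them as final concentrations after adding virus, using the sequence-based extinction coefficient. I'd fix the interval before inoculation and choose an inoculum that leaves roughly 10 to 30% of control cells green at three days, keeping the response away from saturation. After fixation I'd add Hoechst and image both channels with constant settings, taking the GFP threshold from uninfected wells.

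For each well I'd calculate the fraction of cells that are green, then scale it between the uninfected and buffer-matched infected controls, confirming that the entry inhibitor worked. I'd fit a four-parameter logistic curve against log concentration for each day, check that both plateaus are reached, and plot nuclear counts alongside, flagging any dose that lowers them by more than about 20%.

I expect steady cell counts and a real antiviral curve. I'd report the geometric mean of the three EC50s with its 95% confidence interval, stating the virus, inoculum and 72-hour endpoint, plus no appreciable cell loss up to 2 µM if the counts agree.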